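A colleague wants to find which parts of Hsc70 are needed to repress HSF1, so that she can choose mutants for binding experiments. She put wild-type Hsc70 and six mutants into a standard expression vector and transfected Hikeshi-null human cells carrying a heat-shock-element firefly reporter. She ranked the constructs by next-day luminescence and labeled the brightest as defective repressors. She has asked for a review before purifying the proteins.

Rebuild the whole panel with a classical nuclear localization signal before choosing anything. These cells lack the Hsc70 import carrier, and strong expression will not make up for it. The present constructs mostly sit apart from nuclear HSF1 and beside luciferase, which is itself a chaperone client. A functional Hsc70 may keep that enzyme active longer and give a bright well, while a dead mutant gives a dimmer one. Her ranking could even be backwards.

First establish that nuclear wild-type Hsc70 lowers the signal with increasing dose. Then compare mutants at similar nuclear abundance, keeping untargeted and export-tagged wild type as controls. For each construct and dose, calculate reporter light divided by light from the same firefly enzyme driven constitutively in sister wells. Call a mutant defective only if it reaches the nucleus yet fails to reduce this ratio and HSPA1A and DNAJB1 transcripts as wild type does.

Protection of cytoplasmic luciferase has not been demonstrated as the cause of such brightening. The constitutive wells will show whether her constructs alter light independently of HSF1.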